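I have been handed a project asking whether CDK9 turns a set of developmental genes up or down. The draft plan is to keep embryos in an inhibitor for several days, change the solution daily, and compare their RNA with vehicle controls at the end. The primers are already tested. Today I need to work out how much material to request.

I need enough for several collections. Changing the solution only tells me that drug is present. Target phosphorylation could recover anyway, and a transcript could bounce back even without that recovery, so the endpoint might give me the wrong sign.

I will take RNA and protein a few hours in, midway and at the end. Each time, I will calculate phospho-Ser2 over total polymerase II and divide by the age-matched vehicle value. The first sample clearly below one gives me the direction. Any later flip goes in my notebook as possible rebound.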